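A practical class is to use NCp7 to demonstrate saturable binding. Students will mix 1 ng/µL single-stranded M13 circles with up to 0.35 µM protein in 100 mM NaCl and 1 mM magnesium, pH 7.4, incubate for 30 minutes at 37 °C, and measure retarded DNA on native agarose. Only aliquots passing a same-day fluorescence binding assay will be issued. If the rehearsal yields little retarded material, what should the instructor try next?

Dead protein is the usual suspect, but the same-day assay excludes it. More important is the assumption that a long, pliable molecule must slow down when something attaches to it. A gel sorts by dimensions as well as charge, and a ligand that bridges segments of an open coil can shrink it enough to overcome both its extra weight and its reduced charge.

The open coil in this exercise is M13, at about 3 µM nucleotides, and the top dose provides roughly one bridging protein per nine nucleotides. Students measuring only the upper lane would record almost no binding just where compaction is greatest. Adding protein until something stayed behind would seem to rescue the exercise, but their curves would then describe clumping.

The instructor should keep the reaction and change the scoring, because dilute circles nearly saturated with NCp7 in magnesium migrate ahead of naked DNA. Prepare lanes with 0, 0.1, 0.2, 0.3, 0.375 and 0.6 µM protein. Resolve them on a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours, staining afterwards. Have students plot migration distance against dose, expecting a rise up to about one protein per 8–10 nucleotides. They should enter trailing smears and well signal separately, as fusion of the compact particles, and test that assignment by repeating a smeared reaction with both partners diluted.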